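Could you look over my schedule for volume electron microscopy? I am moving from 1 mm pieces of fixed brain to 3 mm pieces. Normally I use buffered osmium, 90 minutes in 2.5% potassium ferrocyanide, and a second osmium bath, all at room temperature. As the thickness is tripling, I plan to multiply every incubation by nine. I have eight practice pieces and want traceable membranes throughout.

The factor of nine is a fair estimate for osmium penetration, but ferrocyanide needs its own timing. It can draw osmium out of the exterior while the middle is still waiting. Brief baths can leave gradients, and very long ones at room temperature can break tissue apart.

If a validated protocol covers your pieces, use it unchanged, later osmium included. Do not assume a universal cutoff. Some labs see damage past about 12 hours, although 17–22 hours followed by more osmium can stain 2 mm brain evenly. The discrepancy is unexplained.

Otherwise, cut open one osmicated practice piece to check that it is black throughout. Put five more in buffered 2.5% ferrocyanide at room temperature, removing them at 90 minutes and at 6, 12, 18 and 24 hours. Finish them identically, then take electron micrographs of each periphery and centre.

Poor central contrast argues for longer. A crumbly surface, or pallor at the rim or around vessels, argues for shorter. Take the earliest time at which you can trace membranes in both places.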